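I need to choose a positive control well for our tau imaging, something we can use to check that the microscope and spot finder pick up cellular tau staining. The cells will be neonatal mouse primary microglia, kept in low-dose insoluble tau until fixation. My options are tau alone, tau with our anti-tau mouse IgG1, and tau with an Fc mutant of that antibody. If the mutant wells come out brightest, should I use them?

My first thought is that bright microglia can mislead. That happens when staining is used to rank antibody activity in this system, because active mouse IgG1 antibodies lower the signal, and a version that cannot engage Fcγ receptors can outshine its parent. Calling the mutant the better antibody on that basis would be a mistake.

But this well only has to supply plenty of stainable tau for the microscope. Brightness is exactly the quantity I want. Whether it comes from slower degradation, greater entry or more tau stuck to the surface makes no difference to that use, so I have no need for a receptor blockade comparison or a lowering score.

I'll wash, fix and stain the three conditions together, image them with identical settings, and compare tau spot area per viable cell. Then I'll take the highest in the ordinary way. If that is the mutant, it goes on the plate map as our positive control for tau staining.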